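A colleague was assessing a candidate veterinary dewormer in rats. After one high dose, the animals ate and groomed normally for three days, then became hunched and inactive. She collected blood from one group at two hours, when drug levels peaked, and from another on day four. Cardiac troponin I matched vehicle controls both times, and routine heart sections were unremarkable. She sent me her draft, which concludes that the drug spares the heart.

I replied that her negative covers only those two times. Troponin can rise while animals look healthy and subside before they sicken, leaving damage that routine sections may miss. She should bleed additional groups at about 24 and 48 hours, adding 6–8 hours if possible, each with time-matched vehicle controls. Both main times matter because labs disagree on whether troponin falls after 36 hours or remains high at 48. This schedule rests on limited evidence from other species, so she should check it with a short time course in rats.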